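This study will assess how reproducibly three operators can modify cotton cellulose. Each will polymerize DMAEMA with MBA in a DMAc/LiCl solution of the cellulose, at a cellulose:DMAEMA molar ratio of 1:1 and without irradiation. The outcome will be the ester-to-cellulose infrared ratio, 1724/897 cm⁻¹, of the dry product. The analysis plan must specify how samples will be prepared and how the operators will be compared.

Sample preparation depends on whether the reaction produces separate PDMAEMA microgel. At molar ratios of 1:3 and 1:5 it does, and those particles dominate the ester band even in well-washed material. Such mixtures must be diluted, centrifuged and filtered ahead of precipitation if grafting is to be assessed. At 1:1, however, particles appear only following irradiation. All batches here are unirradiated 1:1 mixtures, so there is no coarse microgel to take out.

Each operator will prepare independent replicate batches and follow a common washing and drying schedule. Spectra will be collected on one instrument, with fixed baseline points for both bands. Repeat spectra will be averaged within each batch, and the batch will be the unit of analysis. We will report each operator's mean and standard deviation, together with the variation between operators.

The outcome will be described as PDMAEMA retained relative to cellulose, since an ester band does not reveal how the polymer is held. All batches will be precipitated directly in water, washed, dried and measured in the usual way.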